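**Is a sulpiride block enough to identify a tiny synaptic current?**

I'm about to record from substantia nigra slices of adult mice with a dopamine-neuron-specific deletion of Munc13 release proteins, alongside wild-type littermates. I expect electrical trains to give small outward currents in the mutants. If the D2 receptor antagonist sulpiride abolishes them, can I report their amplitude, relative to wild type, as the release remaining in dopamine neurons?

Sulpiride identifies the receptor, but it can't tell you which cells released the transmitter. That matters in nigral slices from these mutants, where roughly half the evoked D2 current is reversibly lost to UK14,304, an α2 adrenergic agonist. Controls lose nearer a sixth, so a plain ratio compares responses of different composition. Stimulated norepinephrine axons are the best current guess at the cause.

Before adding sulpiride, do this in several cells from both genotypes:

1. Stimulate once a minute and average three stable baseline peaks.
2. Add 1 µM UK14,304 for eight minutes, then average three steady peaks.
3. Swap to 1 µM idazoxan, an α2 antagonist, for eight minutes and average three more.

The last step separates a drug effect from a dying recording. If the response stays down, run a vehicle control. If it never dropped, use the ratio you planned. If it drops and comes back, describe the lost part as α2-sensitive, and publish the baseline and drug-resistant amplitudes side by side.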